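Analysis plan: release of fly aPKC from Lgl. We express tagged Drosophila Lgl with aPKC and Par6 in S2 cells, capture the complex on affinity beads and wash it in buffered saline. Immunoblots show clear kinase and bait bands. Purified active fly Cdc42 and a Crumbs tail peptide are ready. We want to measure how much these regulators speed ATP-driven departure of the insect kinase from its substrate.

The usual approach, adding ATP and regulators straight to washed beads, risks skipping the regulated step. Stalled aPKC probably retains ADP, whose departure the regulators appear to accelerate. Isolated complexes behave as mostly empty, so ATP alone can release most kinase within minutes.

We will therefore first restore the ADP-bound state with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. We will try 10–15 minutes, leaving the ADP in. At 16 °C, we will take time zero, add 1.4 µM active Cdc42, 100 µM GTPγS and 100 µM peptide, and immediately add 100 µM ATP. Beads will be separated and washed at 2.5, 5, 10 and 15 minutes.

Kinase-to-bait ratios, normalized to time zero, will be fitted to F(t) = P + (1 − P)exp(−kt), with plateau P. We will compare k(1 − P) against ATP alone.

ADP occupancy is inferred, and these conditions need verifying for our fly proteins. Preloading should suppress release by ATP alone, and the regulators should restore it.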